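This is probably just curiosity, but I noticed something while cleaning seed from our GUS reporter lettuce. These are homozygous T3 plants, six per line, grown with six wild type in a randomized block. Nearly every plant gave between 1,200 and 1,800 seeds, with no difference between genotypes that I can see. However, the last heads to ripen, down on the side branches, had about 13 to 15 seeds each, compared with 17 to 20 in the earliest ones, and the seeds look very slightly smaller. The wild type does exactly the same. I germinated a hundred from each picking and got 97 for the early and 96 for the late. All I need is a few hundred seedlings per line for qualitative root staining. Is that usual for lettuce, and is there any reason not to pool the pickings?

Yes, that's usual for lettuce, and I'd pool them. Late heads on the side branches tend to give fewer, slightly smaller seeds as the plant ages. Your wild type does the same, and 97 versus 96 percent germination is no real difference, so nothing here should affect qualitative root staining.

Just let the last picking dry fully before mixing it in, then store each line sealed with silica gel at 4°C. You have plenty for the experiment and many repeats.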